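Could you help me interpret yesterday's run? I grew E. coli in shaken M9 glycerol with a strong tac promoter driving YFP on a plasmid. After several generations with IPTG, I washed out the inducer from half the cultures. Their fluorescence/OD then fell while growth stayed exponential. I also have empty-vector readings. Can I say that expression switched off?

You can read this in the usual way. Misleading declines are a concern when the flavin-binding reporters EcFbFP and PpFbFP are strongly expressed in minimal medium. Your reporter is YFP, which needs no flavin and is normally stable over this period.

Subtract the empty-vector fluorescence/OD, then plot the logarithm of the corrected ratio against time. Allow a short lag for existing YFP to mature. If the ratio then halves with each doubling while the induced cultures hold level, report that production essentially stopped. A slower fall indicates residual expression.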